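A change of medium, one day into a Chlamydia infection, partly suppresses the methyl marks that later build up on the host cell's histones, possibly by restoring enzyme cofactors. Solvent controls dosed this way remain a fair comparison for a drug, but understate what infection does.

A control compound can be more misleading. PIR3.5 is meant to show the background toxicity of the kinase inhibitor IPA-3, yet in some leukaemia lines it is, inexplicably, the more lethal of the two. In each case, the sample taken to represent doing nothing has been changed by its treatment.

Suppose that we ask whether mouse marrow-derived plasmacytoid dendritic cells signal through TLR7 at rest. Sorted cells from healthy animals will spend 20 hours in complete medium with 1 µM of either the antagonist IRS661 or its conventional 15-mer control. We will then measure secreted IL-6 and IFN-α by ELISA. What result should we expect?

The 15-mer wells are supposed to represent resting cells, as refed wells represent ordinary infection. Like PIR3.5, however, this control acts on one side of the comparison only. It can stimulate these cells without any agonist, by an unknown mechanism, despite looking inert on agonist-driven IFN-α. The evidence is from one laboratory, but expect strong IL-6 and moderate IFN-α in the control wells. IRS661 would then seem to silence spontaneous signalling that the control had actually created.

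Let vehicle wells define rest, and exchange the 15-mer for an equimolar, fully phosphorothioated 20-mer scramble of IRS661, lacking the inhibitory motif, CpGs and guanine runs. Confirm that it matches vehicle on both cytokines in medium, transfection reagent alone and complexed polyU. Infer resting activity only if IRS661 lowers secretion below both vehicle and scramble.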